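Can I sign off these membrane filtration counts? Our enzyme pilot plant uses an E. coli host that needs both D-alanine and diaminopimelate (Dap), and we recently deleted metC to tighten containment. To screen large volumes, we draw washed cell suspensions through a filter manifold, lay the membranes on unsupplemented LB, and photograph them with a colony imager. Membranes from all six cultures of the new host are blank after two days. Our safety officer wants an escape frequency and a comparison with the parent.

Signing off now could overstate both the containment and the value of the deletion. A membrane leaves cells exposed to the medium beneath it, and on LB, escapees with weak walls probably burst before forming colonies. Protective agar can reveal around ten times as many D-alanine escapees and erase an apparent difference between strains. Six matching LB results all share the same bias.

1. Most importantly, run protective agar beside LB. Autoclave 75 g/L brain-heart infusion with 20 g/L agar. Separately autoclave 200 g/L sucrose with 10 mM magnesium sulfate, then combine equal volumes.

2. Pour each medium with 200 µg/mL D-alanine plus 50 µg/mL Dap for viable counts, with each supplement alone, and with neither. Deleting metC can increase Dap escape, so retest both requirements after any deletion or change of background.

3. Split washed, independent cultures of both strains across all these plates, diluting for viable counts. Incubate at 37°C and image until counts stop rising.

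4. Confirm each colony on the selective medium it came from, since LB could kill a real escapee.

5. For each medium, divide confirmed escapees by viable cells filtered. For blank membranes, the 95% upper bound is three divided by that cell number. Filter enough to get below your target.

6. Give frequencies and strain ratios with confidence intervals on both media, and base each containment claim on the higher frequency.

Check persistence in your process stream separately. Methionine in rich agar represses metC, so the deletion may help where methionine is scarce even if plates show no benefit.

Do not just multiply LB figures by ten. That rough size rests on a few E. coli strains, and the media also differ in nutrients, so osmotic rescue is unproven. Your paired membranes will show the gap for your host.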